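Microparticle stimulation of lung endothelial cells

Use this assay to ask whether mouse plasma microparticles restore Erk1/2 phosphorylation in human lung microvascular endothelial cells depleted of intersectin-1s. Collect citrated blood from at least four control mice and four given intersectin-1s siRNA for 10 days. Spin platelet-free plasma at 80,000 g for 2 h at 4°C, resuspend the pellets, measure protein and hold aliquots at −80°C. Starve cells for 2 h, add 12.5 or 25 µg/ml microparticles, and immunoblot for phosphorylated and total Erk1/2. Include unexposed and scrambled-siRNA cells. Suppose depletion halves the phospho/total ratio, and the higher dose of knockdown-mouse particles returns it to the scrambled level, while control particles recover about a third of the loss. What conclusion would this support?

Your ratios are about 0.5 after depletion, 0.67 with control particles and 1.0 with knockdown-mouse particles. Assuming you are comparing matched doses, that is roughly three times the recovery per microgram, so I would look for a step that could manufacture that difference.

Starting from blood, preparing platelet-free plasma removes cells and some large vesicles. The 80,000 g spin leaves most soluble protein behind, but collects small vesicles and some associated plasma proteins along with microparticles. Dosing by protein then removes information about how much material each mouse produced. None of this undermines the rescue, although it means the activity belongs to the pelleted fraction, and could reflect either more active vesicles or a greater share of them. Any siRNA carried along should deepen depletion, which works against your result.

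Freezing could rupture some vesicles or damage their receptors. However, both preparations get the same storage, and one thaw from −80°C generally preserves substantial activity. Control particles would have to lose about two thirds of their effect while the others were spared to explain the gap. That is unlikely, and the rescue itself shows that activity survived.

At the cells, particles can bind, enter or leave with the medium. Could their own phosphorylated Erk end up in your blot? It would have to supply about as much signal as the depleted cells themselves. After normal washing, only a small fraction of the added protein should remain, making this an unlikely explanation.

The result supports your straightforward reading: at 25 µg/ml, the plasma microparticle fraction from knockdown mice restores Erk1/2 phosphorylation in intersectin-1s-depleted cells to the scrambled level at the time sampled, and is more effective per unit protein than the control fraction. It does not yet identify the active cargo or its cell of origin, or show that proliferation or survival is restored.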